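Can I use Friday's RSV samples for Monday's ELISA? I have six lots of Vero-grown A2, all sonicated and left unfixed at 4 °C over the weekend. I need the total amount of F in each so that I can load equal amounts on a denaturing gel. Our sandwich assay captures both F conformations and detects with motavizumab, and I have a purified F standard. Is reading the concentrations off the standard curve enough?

Yes, go ahead. Sonication and a weekend in the refrigerator matter when a result depends on prefusion F, which refolds irreversibly on unfixed particles and can be nearly gone by then. You are measuring total F, and both your capture antibody and motavizumab recognize it before and after refolding. Your gel will denature it anyway, so you need neither a fresh harvest nor fixation. Run duplicate dilutions beside the standard, subtract the blanks, interpolate within the linear range, and multiply by the dilution factor. Divide the desired mass of F by each concentration to get your loading volume.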